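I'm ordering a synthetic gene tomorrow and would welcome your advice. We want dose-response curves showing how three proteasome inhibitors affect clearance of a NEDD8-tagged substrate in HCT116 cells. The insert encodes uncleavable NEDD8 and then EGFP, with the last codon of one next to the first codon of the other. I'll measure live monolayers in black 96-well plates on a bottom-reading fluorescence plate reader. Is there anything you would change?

Add an eight-residue linker after NEDD8, and order two versions if possible, since few designs have been tried. Your present fusion would be almost dark in mammalian cells, flattening the curves even as protein accumulates. A linker should recover fluorescence without sacrificing fast turnover.

Before dosing, expose your HCT116 transfectants to 10 µM MLN7243 for two to three hours. Calculate fluorescence gained over untreated wells per unit of GFP band intensity gained, using matched cell numbers. Proceed if that approaches the value for a trusted destabilized GFP on the same plate and blot.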